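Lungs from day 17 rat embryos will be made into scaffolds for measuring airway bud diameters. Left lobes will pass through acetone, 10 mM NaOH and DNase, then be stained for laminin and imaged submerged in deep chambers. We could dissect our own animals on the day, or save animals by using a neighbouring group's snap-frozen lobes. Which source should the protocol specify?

Flattening under a coverslip is no concern in deep chambers.

The weak point is measuring fetal architecture after its cellular packing has gone. Matrix laid down so recently may sag when left to carry itself, which probably explains why embryonic mouse pancreas collapses in mild alkali. Rat lung may do likewise, making the buds read too narrow.

In pancreas, brief crosslinking beforehand preserves shape and still permits cell removal. The reagent, EDC, is thought to be excluded by intact membranes, which freezing ruptures. Specify fresh lungs, and test the treatment:

1. Agitate intact lobes for 5 minutes at room temperature in fresh 5 mM EDC in 0.1 M MES, pH 4.7.
2. Rinse thoroughly in water, then decellularize.
3. Compare bud outlines and laminin continuity with native lobes and scaffolds made without EDC.
4. Adjust concentration and time to the least that retains shape while nuclei, cytoplasm and E-cadherin are still removed.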